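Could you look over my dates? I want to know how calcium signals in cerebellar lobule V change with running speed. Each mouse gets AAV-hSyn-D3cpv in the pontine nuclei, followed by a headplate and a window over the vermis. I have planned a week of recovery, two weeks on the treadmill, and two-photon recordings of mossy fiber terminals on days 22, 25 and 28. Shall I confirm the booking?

Yes, confirm it. The calendar needs compressing when this virus is injected into cerebellar cortex to image nearby stellate and basket cells, which can deteriorate within one or two weeks. Your injection goes into the pons, and you are recording distant axon terminals, so that deadline does not apply. The usual wait also gives the indicator time to fill those long axons.

Keep your recovery and treadmill periods. Check labeling and window clarity around day 20, save a reference stack for finding the same terminals, and record on your three chosen days.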